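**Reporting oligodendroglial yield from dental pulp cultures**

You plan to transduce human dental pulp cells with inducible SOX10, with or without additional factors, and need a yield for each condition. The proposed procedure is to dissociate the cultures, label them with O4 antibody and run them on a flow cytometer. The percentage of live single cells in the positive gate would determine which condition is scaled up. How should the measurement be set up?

**Possible problem:** The gate may include unconverted cells. Adult rat adipose stromal cells given only Sox10 become O4-positive and multiply while remaining flat and unbranched. Dissociation would hide that difference in shape. Treat this as grounds for checking pulp cells, where suitable markers and timing have yet to be shown.

**Check:** Keep adherent vector-only, SOX10-only and three-factor wells, the last matching the rat Sox10/Olig2/Zfp536 cocktail, in doxycycline for six weeks. Stain in place for myelin-associated glycoprotein (MAG) and count small, branched, positive cells. Run sibling wells through the cytometer.

**If branched MAG-positive cells occur mostly with three factors:** Compare conditions by that count, keeping both controls and treating cytometry as supporting information. Test the best for axon ensheathment without withdrawing doxycycline.

**If they do not:** Discard no condition, since you cannot yet tell an unsuitable marker from absent conversion. Confirm transduction and prolong cultures if all are negative. Ranking by MBP and MOG qPCR against SOX10 alone is worth trying.

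**Action:** Report the gate as "percent O4-positive" and postpone scale-up until the adherent wells have been scored.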